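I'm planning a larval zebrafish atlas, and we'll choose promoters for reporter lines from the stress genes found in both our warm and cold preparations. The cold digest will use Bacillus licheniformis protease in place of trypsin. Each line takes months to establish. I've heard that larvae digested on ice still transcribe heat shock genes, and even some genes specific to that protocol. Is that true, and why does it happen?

Yes, both sets are transcribed, although less new RNA is detected than at 37°C. The heat shock transcription is probably a reaction to dissociation itself, while the extra genes might reflect either the chill or the change of enzyme. Your shared list could therefore include promoters that are quiet in intact fish.

Compare the candidates with immediately homogenized siblings. To trace new transcription, label replicate digests and intact larvae with 4-thiouridine for equal times, alongside unlabeled controls. Set aside genes labeled more strongly in digests, and build reporters only for those whose expression intact larvae support.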